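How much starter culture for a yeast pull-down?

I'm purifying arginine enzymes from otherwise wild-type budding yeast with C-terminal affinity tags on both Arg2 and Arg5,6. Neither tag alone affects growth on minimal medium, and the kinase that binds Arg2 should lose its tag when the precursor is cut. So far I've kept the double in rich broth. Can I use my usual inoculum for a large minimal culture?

That culture may barely grow. Those tags can together cause arginine auxotrophy, even though the kinase should be untagged, and rich broth masks it. Knowing who binds whom cannot clear tags within an assembly.

First spot washed tenfold dilutions of the double, both singles and untagged cells on rich, minimal, and minimal plus 1 mM arginine plates. If the double alone needs arginine, use the singles, or change a tag and retest. Supplementing won't repair the pathway. Recheck in any mutant, because genotype can alter which pair fails.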